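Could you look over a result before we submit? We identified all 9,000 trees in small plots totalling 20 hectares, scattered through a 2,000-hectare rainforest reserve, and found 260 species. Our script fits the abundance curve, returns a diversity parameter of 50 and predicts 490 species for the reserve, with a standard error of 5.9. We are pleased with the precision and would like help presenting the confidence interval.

Your 5.9 equals √(0.69 × 50), which suggests the script used Fisher's species-count variance at reserve size. That tends to α ln 2 and contains no allowance for your having surveyed only 1%.

First, confirm the formula in the script and test the logseries fit, expecting about two singletons per doubleton.

Next, rebuild the error from your observations. With s = 260, n = 9,000, α = 50, a = 20 and A = 2,000, you have ω = aα/n = 0.111 and S = α ln(1 + A/ω) = 490. Put U = S − s, x = a/(a + ω) and X = A/(A + ω) into:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x).

Unseen species contribute 230 and parameter uncertainty about 250. The standard error is therefore 22, nearly four times yours, so report 490 ± 43.

Check coverage by simulating and refitting samples. Nonparametric estimators give lower bounds and cannot validate this.

Finally, present the interval as conditional on a reserve-wide logseries. It omits clumping, and lognormal abundances could make 490 a substantial overestimate.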